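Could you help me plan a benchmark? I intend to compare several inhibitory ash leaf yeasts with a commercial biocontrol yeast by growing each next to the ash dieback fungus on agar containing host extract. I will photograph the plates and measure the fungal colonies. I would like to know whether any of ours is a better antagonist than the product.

A tie on colony size can conceal a large difference, because moderately inhibited colonies include both those that recover and those that don't. Some yeasts probably just restrain the fungus, while others break down its mycelium after it spreads.

Run every yeast, product included, on three plates against each of at least two pathogen strains, as failure to recover in one doesn't carry over to another. Add fungus-only plates and a non-antagonistic yeast, which sets a floor of about 15–30% inhibition. Before the lone colonies touch the rim, calculate 100 × (C − T)/C, where C is their diameter and T is the paired diameter.

Most importantly, subculture a standard plug from every fungal colony. At two weeks, record regrowth as a percentage of the fungus-only control, noting any yeast growth. Carryover may masquerade as killing, so retest blanks using washed, yeast-free mycelium.

Compare your isolates with the product on both scores, strain by strain. Where the scores disagree, take killers and reversible inhibitors through identity and safety checks and on to plants.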